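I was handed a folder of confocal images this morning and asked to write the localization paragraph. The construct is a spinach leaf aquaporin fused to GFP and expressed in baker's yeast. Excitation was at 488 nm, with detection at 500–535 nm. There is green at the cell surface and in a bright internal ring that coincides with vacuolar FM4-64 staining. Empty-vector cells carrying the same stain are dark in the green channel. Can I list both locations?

An aquaporin with an extra green ring makes me think about what lies inside that ring. In photosynthetic cells, chloroplast autofluorescence can show up at these wavelengths as an outline that resembles envelope labeling. There I would need lifetimes or spectra to identify GFP before assigning a membrane.

These cells are yeast, however. Only the gene came from spinach, and the host has no chloroplasts to produce that outline. I can read the images in the ordinary way, with no need to book lifetime imaging.

The stained empty-vector cells already cover routine background and dye bleed-through. FM4-64 identifies the internal ring as the vacuolar membrane. I will choose unsaturated single optical sections, draw a line profile across the ring to show the two channels coinciding, and display the control with the same contrast.

My paragraph will say, "In yeast, the GFP signal localized to the cell periphery and vacuolar membrane." I will keep the host in that sentence, since targeting in a spinach leaf could differ.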